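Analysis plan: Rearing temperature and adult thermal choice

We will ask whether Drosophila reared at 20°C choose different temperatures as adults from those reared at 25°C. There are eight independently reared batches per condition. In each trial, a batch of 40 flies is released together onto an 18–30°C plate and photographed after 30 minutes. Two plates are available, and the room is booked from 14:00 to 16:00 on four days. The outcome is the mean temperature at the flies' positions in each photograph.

Keep the full 30 minutes for every trial, and treat each batch as one replicate. We will convert positions to temperatures using that plate's calibration, average them within the batch, and compare rearing conditions in a linear model that includes day and plate. We will report the difference with its 95% confidence interval.

Trial length becomes a problem when flies are tested singly. A lone fly settles in about three minutes, so a long wait only builds a queue, and that queue pushes testing into later hours when flies prefer more warmth. One reading at three minutes would be the appropriate design in that case.

Here, 40 flies share the plate. The customary 20–30 minutes belongs to group assays like this one, and quick settling by isolated flies does not justify shortening it. Two rounds on two plates also fit comfortably into each booking, giving all 16 batches in four days. We will run one batch from each condition in every round, swap their plate assignments between rounds, and recheck the gradients before each release.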